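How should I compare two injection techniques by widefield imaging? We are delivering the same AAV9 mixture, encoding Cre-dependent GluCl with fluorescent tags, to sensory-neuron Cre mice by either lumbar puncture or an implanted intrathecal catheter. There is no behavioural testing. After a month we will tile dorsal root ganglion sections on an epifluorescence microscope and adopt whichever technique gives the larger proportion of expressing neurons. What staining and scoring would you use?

Label the tag's transcript with amplified in situ hybridisation, such as RNAscope. Boosting the tag with an antibody sounds easier, but either technique may yield so little GluCl per cell that positive and negative neurons overlap. Your winner could then depend on where you drew the line.

Use an eGFP probe, checked against your tag sequences, on RNase-free fixed cryosections. After peroxide and protease treatment, hybridise for two hours at 40°C, amplify, develop and counterstain neurons. Include a positive-control probe to catch degraded RNA.

Tile everything at one exposure, including matched sections given a negative-control probe. From those sections, calculate cutoff = mean neuronal intensity + 2 SD. Compare the per-mouse proportions above that cutoff, scoring some 300 neurons or more in each animal.

Put Cre-negative mice through both injection procedures too. They reveal whether extra positives reflect leak, which naive controls cannot tell you. Remember that you are comparing mRNA-positive cells, with channel function untested.

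The evidence against immunostaining is thin, and your dose might give ample protein. A pilot with both labels on consecutive sections will tell you.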